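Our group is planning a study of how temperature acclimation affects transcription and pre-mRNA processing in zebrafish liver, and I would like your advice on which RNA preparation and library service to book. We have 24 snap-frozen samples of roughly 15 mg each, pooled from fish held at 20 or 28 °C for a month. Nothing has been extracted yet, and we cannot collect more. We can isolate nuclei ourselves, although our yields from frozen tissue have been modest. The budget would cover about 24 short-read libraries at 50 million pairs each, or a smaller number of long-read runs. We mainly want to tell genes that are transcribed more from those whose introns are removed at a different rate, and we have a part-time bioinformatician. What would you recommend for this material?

Book stranded, rRNA-depleted total RNA sequencing for all 24 samples, at 50 million 150-base pairs each. Nuclear isolation risks irreplaceable tissue, poly(A) selection loses pre-mRNA, and long reads would sacrifice replication.

1. Practise on spare liver, then homogenise samples straight from frozen in 1 ml TRIzol, column-purify and DNase-treat, balancing temperatures across batches.
2. Submit 200 to 500 ng, ideally with RIN above 7, specifying random priming and zebrafish-compatible depletion.
3. Sequence two libraries shallowly first to check residual rRNA and intronic yield.
4. Compare gene-wide intronic and exonic counts, then unspliced versus spliced junction reads per intron. Introns and exons rising together suggest more transcription, while shifted junction ratios suggest altered removal.

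These measurements only imply rates, so keep leftover RNA for qPCR or targeted long reads on key genes.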